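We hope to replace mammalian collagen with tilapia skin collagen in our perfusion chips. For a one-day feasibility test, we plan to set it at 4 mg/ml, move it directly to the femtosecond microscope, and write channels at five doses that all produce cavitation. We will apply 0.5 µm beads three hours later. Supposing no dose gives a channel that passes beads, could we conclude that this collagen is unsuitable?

Your test asks a material to retain a bubble's shape at the very start of its life as a solid. Gels can set well before they are able to do that, probably because the network takes longer to strengthen than to form. A failure at that stage may say little about the same gel later.

Even rat-tail collagen at 4 mg/ml would be expected to fail your test. Channels written just after it sets close as the bubbles collapse, yet after about 24 hours of ageing it holds perfusable lumens around 8 µm wide. I don't know whether tilapia collagen improves similarly, but you could be discarding a usable material. A negative result would apply only to the freshly set gel.

Make age at writing part of the test. Keep gels hydrated for 24 and 48 hours, and write the same patterns in them and in a fresh one. After the bubbles clear, look for lumens by confocal reflectance and then apply the beads. If youth is the obstacle, the older gels should stay open while the fresh one closes. If all close, you have much better grounds for rejecting this preparation.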